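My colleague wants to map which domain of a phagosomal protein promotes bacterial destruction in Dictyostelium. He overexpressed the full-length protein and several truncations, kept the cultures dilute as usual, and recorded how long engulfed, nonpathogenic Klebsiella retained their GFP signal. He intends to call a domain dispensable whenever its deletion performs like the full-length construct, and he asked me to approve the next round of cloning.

I would postpone the cloning. Even unmodified amoebae from dilute cultures need just 3–5 minutes, so active and inactive constructs could look alike. He needs a slower baseline to tell them apart. He should test vector-only cells across 2–5 × 10⁶/mL and commit to the least dense culture that stretches median signal survival to 15–20 minutes without hindering movement or uptake. That response is not guaranteed in his background. With every line harvested at the chosen density, he should confirm that the full-length protein beats the vector, and only then interpret the deletions.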